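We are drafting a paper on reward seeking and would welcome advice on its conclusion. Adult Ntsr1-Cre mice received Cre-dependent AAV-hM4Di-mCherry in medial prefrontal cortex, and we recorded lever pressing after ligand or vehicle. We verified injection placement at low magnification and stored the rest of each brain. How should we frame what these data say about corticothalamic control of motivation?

First establish which neurons you inhibited, since correct placement cannot tell you. Depending on the lab, prefrontal Ntsr1-Cre labeling is either predominantly layer 6 corticothalamic with some layer 5 (a line listed as GN209) or restricted to relatively few layer 5a neurons that richly supply accumbens (GN220). Verify your strain, but examine your brains too, because a founder effect has not been tested. Immunostain mCherry, tally somata against calbindin, Ctip2 and FoxP2 bands, and image thalamus and accumbens. If you find the layer 5a pattern, these data cannot support a corticothalamic conclusion.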